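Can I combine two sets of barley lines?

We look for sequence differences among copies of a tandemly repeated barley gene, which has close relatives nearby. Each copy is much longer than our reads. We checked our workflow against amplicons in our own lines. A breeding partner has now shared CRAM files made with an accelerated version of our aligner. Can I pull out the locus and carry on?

Best answer: Remap first. The partner's alignment has already sorted reads between the array and its relatives, and an accelerated aligner may sort them differently. Realigning extracted reads to one copy neither restores those left behind nor removes the strays, so your measured accuracy may not hold.

Group each complete CRAM by read name, convert it to paired FASTQ, and map genome-wide with your validated aligner, version, options, and reference. Then extract. The evidence comes from one human repeat, so try several barley lines both ways. Keep the partner's alignments only if the calls agree.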